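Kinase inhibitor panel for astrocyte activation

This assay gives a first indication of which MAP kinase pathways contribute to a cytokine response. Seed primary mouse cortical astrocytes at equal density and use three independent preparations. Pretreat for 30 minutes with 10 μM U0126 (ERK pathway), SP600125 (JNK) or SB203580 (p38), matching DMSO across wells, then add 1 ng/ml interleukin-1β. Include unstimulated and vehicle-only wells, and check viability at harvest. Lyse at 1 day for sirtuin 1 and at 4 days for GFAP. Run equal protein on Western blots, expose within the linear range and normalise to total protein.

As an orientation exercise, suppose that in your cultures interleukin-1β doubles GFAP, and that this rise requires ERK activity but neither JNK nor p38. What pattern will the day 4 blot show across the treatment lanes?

If I imagine this blot misleading me despite good viability and even loading, my first suspect is that U0126 stopped working before day 4, since nothing here measures ERK inhibition. GFAP would then rise and I would wrongly dismiss ERK. But 10 μM is a generous dose, it is present before the strongest signalling begins, and GFAP reflects accumulation over the whole period. A late rebound might leave a small residual rise, but is unlikely to restore the full doubling. A phospho-ERK blot would check this.

My second suspect is an effect unrelated to the intended target. SP600125 inhibits several other kinases, and without inhibitor-only wells I could mistake reduced basal GFAP for blocked induction. To mimic a complete block, though, it would have to halve total GFAP in living cells. GFAP is a fairly stable protein, so a modest shift seems much more likely, which is tolerable in a first screen.

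That stability also tells me that preventing induction should leave the existing GFAP in place, so I would not expect an empty lane.

Setting unstimulated cells to 1, I expect vehicle alone to be about 1 and interleukin-1β with vehicle to be about 2. Interleukin-1β with U0126 should stay near 1, while interleukin-1β with either SP600125 or SB203580 should remain near 2. The GFAP band at about 50 kDa will be visible in every lane, with only U0126 preventing its increase.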